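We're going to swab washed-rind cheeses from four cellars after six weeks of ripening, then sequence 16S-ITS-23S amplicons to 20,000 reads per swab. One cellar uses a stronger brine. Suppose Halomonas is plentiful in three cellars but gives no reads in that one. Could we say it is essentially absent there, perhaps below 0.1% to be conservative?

You'd be treating a blank in the output as a measurement of the input. Mixed sequences aren't all recovered equally, and success in one mixture needn't carry over to another. In reptile blood, primers that detect the parasite Hepatozoon can overlook it when a more readily amplified relative is present. Your fourth cellar could hold different Halomonas strains or different neighbours, and you might attribute a technical loss to the brine.

So no, even that padded figure is unsupported. Long-read 16S-ITS-23S sequencing can return zero for a genus at 10% or more while detecting it in other samples. Neither 20,000 reads nor three positive cellars establish a ceiling.

The cause remains open and findings differ between labs, so check this in your hands. Look for Halomonas among unfiltered and unassigned reads, then test the same extracts by short-read 16S sequencing, with known positives and blanks. If it appears clearly above the blanks, your zero was false. If it doesn't, quote that assay's validated detection limit.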